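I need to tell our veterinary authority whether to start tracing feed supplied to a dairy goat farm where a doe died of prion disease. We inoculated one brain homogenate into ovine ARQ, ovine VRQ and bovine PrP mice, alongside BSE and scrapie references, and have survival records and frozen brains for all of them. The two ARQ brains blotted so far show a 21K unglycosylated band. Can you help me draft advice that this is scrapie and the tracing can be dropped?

Hold that advice until you have compared transmission across the three lines. Even authentic goat BSE gives 21K in some recipients, so two such brains cannot exclude it. For each line, multiply the fraction positive by a score for the positives' mean survival: 1.00 below 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive 100-day intervals, and 0.17 from 600. Efficiency lower in VRQ than in both other lines suggests BSE. This pattern rests on limited evidence, so check your references. Blot every positive brain separately, and exclude BSE only if profile and blots both support scrapie.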